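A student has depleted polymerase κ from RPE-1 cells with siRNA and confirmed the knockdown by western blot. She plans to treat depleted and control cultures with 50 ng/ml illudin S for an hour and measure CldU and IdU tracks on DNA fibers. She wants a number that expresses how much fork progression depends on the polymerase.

Since length equals speed times labeling time, two 30-minute pulses give

R = median IdU length / median CldU length ≈ later speed / initial speed.

The denominator must be undamaged, so CldU precedes treatment. The numerator must capture slowing, which builds for hours after illudin S is removed, probably because activation takes time. Immediate IdU can thus leave R near one despite a real dependence.

It follows that she should **insert about three drug-free, label-free hours before IdU**, even though this disconnects the tracks. That interval is provisional, so she should compare zero, one and three hours in RPE-1 cells.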